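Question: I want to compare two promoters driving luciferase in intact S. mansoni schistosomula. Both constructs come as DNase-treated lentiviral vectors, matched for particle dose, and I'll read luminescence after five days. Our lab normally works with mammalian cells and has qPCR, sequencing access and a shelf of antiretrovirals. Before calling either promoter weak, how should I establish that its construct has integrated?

Best answer: Most people would ask whether one group gets more vector, but you have matched the doses.

Think instead about moving a verification method from cultured cells into an entire animal. Proof by inhibition works only if enough inhibitor arrives at the enzyme and stays there. An organism can prevent that, leaving a perfectly real process looking like an artifact.

If you reach for that shelf, your evidence will depend on drug activity inside the larvae. An unchanged provirus signal could then persuade you that a dim construct never integrated, when its promoter really is weak.

In fact, you should expect about as much signal in drug-treated schistosomula as in untreated ones, even with integration supported by sequencing. On the limited evidence available, this applies to AZT, to a diketo acid integrase inhibitor and to nevirapine, which is active as supplied. Whether the worms keep them out or pump them out is unknown.

For each construct, split the stock and heat half at 65°C for two hours. Dose larvae equally, then assay early and late vector cDNA after 24–48 hours, looking for near-background values with the heated half. Next, sequence vector–genome junctions, requiring the vector end and 30 or more uniquely mapped host bases at mapping quality 30. Remove duplicates and merge sites within 250 bases. Count separately the junctions where the terminal CA abuts host DNA, which is integrase's signature, and expect these to be a small minority. Interpret the luminescence once both constructs show a heat-sensitive signal and authentic junctions.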